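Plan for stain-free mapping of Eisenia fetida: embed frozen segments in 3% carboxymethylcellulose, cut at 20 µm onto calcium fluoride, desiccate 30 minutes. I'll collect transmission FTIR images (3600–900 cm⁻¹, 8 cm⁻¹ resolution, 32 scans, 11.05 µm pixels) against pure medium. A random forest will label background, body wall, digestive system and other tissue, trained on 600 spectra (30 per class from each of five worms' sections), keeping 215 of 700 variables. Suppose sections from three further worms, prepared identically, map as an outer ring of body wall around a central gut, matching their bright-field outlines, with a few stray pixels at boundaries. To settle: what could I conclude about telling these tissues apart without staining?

The first consideration is whether a forest using 215 variables and 600 spectra could learn noise or the quirks of particular sections. Spectra from one worm are related, so the training set contains less independent information than its size suggests. However, neighbouring infrared variables are also strongly correlated, and random forests generally tolerate this ratio well. More decisively, the three further worms played no part in training or variable selection. Overfitting severe enough to matter would give speckled maps or whole regions wrongly labelled. A classifier that sees only spectra, with no pixel coordinates, is very unlikely to draw a ring around a central gut in three new animals by accident.

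A second question is what produces the contrast. Carboxymethylcellulose absorbs in the carbohydrate and carboxylate regions, and ingested material could contribute to the gut's signature. Mixing with the medium should mainly affect edges, where an 11 µm pixel can straddle two materials, which fits the few stray labels. It would not explain the separation of two anatomical regions within the section. Gut contents, if present, could help identify the digestive region, so assigning particular bands to gut epithelium would need a closer look. That would not make the regional map wrong, and muscular, collagen-containing body wall can reasonably be expected to differ chemically from gut and its associated tissue.

The supported conclusion is that FTIR imaging with this classifier distinguishes body wall from digestive system, and tissue from background, without staining, and that the distinction carries over to new E. fetida prepared in the same way. The stray boundary pixels are most likely mixed spectra. Agreement with bright-field outlines establishes this at the level of gross anatomy, although it does not supply a numerical accuracy for individual pixels.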